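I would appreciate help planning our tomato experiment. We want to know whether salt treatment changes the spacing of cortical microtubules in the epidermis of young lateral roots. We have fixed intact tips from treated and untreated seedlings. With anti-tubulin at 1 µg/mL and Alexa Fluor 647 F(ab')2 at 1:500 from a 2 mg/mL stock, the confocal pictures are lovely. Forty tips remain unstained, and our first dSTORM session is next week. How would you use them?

Spend some tips on a secondary dilution series first. Your 1:500 is 4 µg/mL, possibly a hundred times too much. A confocal pinhole rejects out-of-focus light, but your dSTORM camera will collect it, since reaching past the wall requires deeper illumination than TIRF. Crowded dyes will also flash together and confuse the fitter.

1. Digest the walls gently, then quench with 1 mg/mL sodium borohydride for 20 minutes.
2. Leave the primary unchanged. Apply secondary at 1:100,000, 1:50,000, 1:20,000 and 1:5,000 for three hours at 37°C, then wash and postfix.
3. Record 20,000-30,000 frames near 20 Hz, slightly below the critical angle, with drift beads.
4. Calculate σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²) from the point spread function's standard deviation s, pixel size a, photons per event N, and background noise b in photons per pixel.
5. Take the most precise condition that keeps untreated filaments continuous, and use it for both groups.

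I would expect 1:50,000 to 1:20,000, or 0.04-0.1 µg/mL. That range comes from Arabidopsis, and experience elsewhere is uneven, so confirm it in tomato before committing the remaining tips.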